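A plentiful competitor can displace a scarcer one from a partner that both need. The immune sensor RIG-I illustrates this when a mutation stops it shedding host RNA. Purified from infected cells, it carries extra RNA with almost no immune-stimulating activity, probably because host molecules fill the places that viral ones would have held.

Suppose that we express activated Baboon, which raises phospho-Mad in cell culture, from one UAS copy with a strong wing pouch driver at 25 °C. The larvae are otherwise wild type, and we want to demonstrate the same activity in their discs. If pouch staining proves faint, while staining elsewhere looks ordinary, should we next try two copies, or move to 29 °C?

Either change would enlarge one competitor without enlarging the supply. Baboon stands where host RNA stood, the type II receptor Punt is the occupied protein, and the BMP receptor Thickveins is probably being displaced. Baboon's own action on Mad is meanwhile blocked by its preferred substrate, dSmad2. More expression is therefore likely to waste a generation of flies.

Faint staining here means that the activated receptor has suppressed a parallel pathway, whatever it can produce directly. The next cross should supply more Punt, both with Baboon and alone. Expect only the combination to give phospho-Mad throughout the domain, which supports titration but may also reflect stimulation of Baboon. Examine direct output separately, by knocking down dSmad2 with and without the transgene.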